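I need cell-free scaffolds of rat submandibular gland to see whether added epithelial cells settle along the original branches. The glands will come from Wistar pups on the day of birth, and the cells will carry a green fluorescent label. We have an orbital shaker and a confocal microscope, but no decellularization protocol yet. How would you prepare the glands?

Your experiment asks a structure that is still developing to keep its form after losing its occupants. Where walls and contents have grown together, the contents may bear part of the load, and milder extraction can't replace that support.

Newborn mouse pancreas collapses even in brief, dilute alkali, probably for this reason. Your gland is also young, soft and branched, so I suspect it would too, although that needs testing. If its branches closed, you could conclude that cells ignore a pattern that was no longer there.

I would therefore crosslink the matrix before removing anything. Shake freshly dissected glands for 5 minutes at room temperature in fresh 5 mM EDC, a water-soluble carbodiimide, in 0.1 M MES, pH 4.7. Borrowing the pancreas timings, follow with acetone for 2 hours, 10 mM NaOH just until transparent, and about 500 U of DNase I for 2 hours at 37°C. Rinse in ultrapure water after each step, then wash for three days in PBS with antibiotics.

Before seeding, compare native glands with scaffolds made with and without EDC. Adjust its concentration and time to the mildest treatment that leaves branches open and laminin continuous while letting nuclei and E-cadherin wash out.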